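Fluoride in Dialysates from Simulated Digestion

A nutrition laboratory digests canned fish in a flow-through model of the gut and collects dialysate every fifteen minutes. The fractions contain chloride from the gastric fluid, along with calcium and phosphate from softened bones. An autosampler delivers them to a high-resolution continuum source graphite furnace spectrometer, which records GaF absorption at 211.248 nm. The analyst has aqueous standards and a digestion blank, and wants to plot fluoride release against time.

The decisive setting is the vaporization temperature, which should be only high enough to form GaF efficiently. Bone minerals seem to call for strong heating, but calcium that is harmless at 1300 °C can lower recovery by about a fifth at 1600 °C, probably by forming CaF. Phosphate's overlapping spectrum also intensifies, raising readings. Because the mineral content changes between fractions, these errors can distort the whole release curve.

1. On a zirconium-coated platform, pretreat palladium–zirconium modifier (5 µg palladium) and 30 µg gallium at 1100 °C. After cooling, inject 6 µL of sample, a further 30 µg gallium and 20 µg sodium acetate.

2. Pyrolyze near 500 °C, since fluorine escapes above 700 °C.

3. Scan vaporization from 1000 to 1600 °C using a standard and both early and late fractions. Select a setting just above the signal maximum, normally 1300 °C. The error sizes rest on limited evidence, so check recovery with and without the highest expected calcium and phosphate loads.

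4. Confirm excess gallium from its line near 211.20 nm. Dense background structure suggests phosphate. Least-squares correction requires a phosphate reference free of fluorine.

5. Dilute toward 0.1 mg/L fluoride, which also eases hydrochloric acid suppression. The gallium blank, sometimes about 0.03 mg/L, limits dilution. Repeat blanks to reveal carryover.

6. Unless dilution is many thousandfold, spike a matching portion with 0.1 mg/L at equal dilution, keeping the total below about 0.4 mg/L. From integrated absorbances, calculate c = c_added × (A_sample − A_blank)/(A_spiked − A_sample), then multiply by the dilution factor. Spiking cannot correct spectral overlap, so persistent phosphate structure calls for further dilution.

7. Check selected fractions with a fluoride electrode, expecting agreement only if their fluorine is present as fluoride.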